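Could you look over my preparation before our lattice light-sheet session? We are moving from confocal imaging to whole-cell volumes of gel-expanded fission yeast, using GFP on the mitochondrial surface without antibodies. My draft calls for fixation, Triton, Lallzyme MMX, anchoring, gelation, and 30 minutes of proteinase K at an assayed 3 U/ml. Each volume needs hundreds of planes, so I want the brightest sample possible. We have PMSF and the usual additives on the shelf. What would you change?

The standard precaution is adding PMSF during wall digestion, but here it can leave cells unexpanded or distorted, whichever microscope you use. With so little proteinase K, Lallzyme's stray protease seems to perform part of the homogenization, so let it work. Preserve GFP by dropping the Triton before wall removal and casting the gel with 0.05% fresh glutathione to intercept radicals. Support for the inhibitor effect is limited, so try a split sample before your session, looking for fivefold increases in both cell width and nuclear diameter.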